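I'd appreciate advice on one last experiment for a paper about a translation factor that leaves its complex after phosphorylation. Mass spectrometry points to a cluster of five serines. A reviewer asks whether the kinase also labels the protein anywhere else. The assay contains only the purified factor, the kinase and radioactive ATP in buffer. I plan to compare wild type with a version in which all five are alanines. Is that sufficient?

Yes, that is the right comparison. A complete alanine mutant can mislead when you score release from a complex, because extra substitutions may weaken binding and let the protein leave without phosphate. Those experiments need subset mutants from the beginning. Your reaction contains no such complex and measures phosphate incorporation directly, so that bypass cannot affect it.

Purify both proteins in the same way and confirm that the mutant is soluble and folded. Incubate equal amounts with kinase over a time course, including controls without kinase and without substrate. Separate the products on a gel and normalise the radioactivity in the factor band to its protein content.

If mutant labelling falls to background, the cluster is required for essentially all detectable phosphorylation under these conditions. Together with your mapping, that supports it being the main target, although sites elsewhere that depend on priming by the cluster would also disappear. If substantial signal remains, map the additional sites by mass spectrometry. You can go ahead with the two proteins you planned.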